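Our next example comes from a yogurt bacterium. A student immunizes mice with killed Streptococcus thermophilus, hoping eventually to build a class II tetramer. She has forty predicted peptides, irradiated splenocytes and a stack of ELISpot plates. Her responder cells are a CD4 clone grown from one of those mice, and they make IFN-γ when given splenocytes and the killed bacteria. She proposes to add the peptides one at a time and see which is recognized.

Think about when bacterial priming followed by peptide recall lets us down. It happens with mixed T cells taken straight from a mouse, where the response is probably shared among many epitopes. Cells recognizing any one of them can be too scarce to show above background. In that setting, we would immunize with peptides and use killed bacteria for recall.

But she is plating a clone. Every responder has the same specificity, so scarcity cannot hide the answer. The clone also responds to whole bacteria, which tells us that its epitope is naturally processed. Immunizing more mice would add nothing here.

She should go ahead as proposed. She plates the clone with splenocytes and each peptide, includes medium and an irrelevant peptide as negative controls, and uses killed bacteria as the positive control. Then she confirms any hit with a dilution series. If only the bacteria work, the epitope is probably missing from her forty predictions. If a peptide works, she can make the tetramer and check it on the clone.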